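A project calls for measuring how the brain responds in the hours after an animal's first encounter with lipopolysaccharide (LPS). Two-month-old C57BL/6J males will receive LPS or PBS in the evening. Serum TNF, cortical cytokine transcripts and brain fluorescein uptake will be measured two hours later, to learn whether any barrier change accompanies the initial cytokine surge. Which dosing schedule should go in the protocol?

The usual single injection can fail when the goal is next-day leak, giving too little at 3 mg/kg and deaths at 5 mg/kg. Such projects should pilot two evening doses of 2 mg/kg, as labs' results differ. This project concerns a first exposure, so one injection is right.

1. Use LPS-naive mice, because an earlier dose would change the response being measured.
2. Inject LPS or PBS once, at the same evening hour, so timing cannot separate the groups.
3. Collect at two hours as planned, to capture the early response.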